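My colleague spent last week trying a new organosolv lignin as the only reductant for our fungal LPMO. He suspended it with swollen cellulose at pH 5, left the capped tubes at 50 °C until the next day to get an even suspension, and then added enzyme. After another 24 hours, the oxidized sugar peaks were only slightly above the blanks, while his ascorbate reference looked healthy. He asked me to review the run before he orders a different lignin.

Lignin and cellulose left warm together for a day can yield less oxidized sugar than a mixture given enzyme immediately. Keeping all the liquid does not guarantee protection, even though soluble phenolics are the likely electron carriers. Whether the lignin or the cellulose changes is unknown. His run therefore cannot separate a poor donor from a poor schedule, and ascorbate normally wins anyway.

I recommend repeating it before ordering. He should start from dry powder and bring together 10 mg/mL lignin, 2% w/v cellulose, buffer and 25 mg enzyme per gram of cellulose without a pause, pacing all tubes alike. He should skip any soak and wash, which would leave a nearly inactive solid. The 24-hour shaken reaction at 50 °C needs no-enzyme, no-donor and 1 mm ascorbate controls.

This explanation rests on little evidence, and not every lab sees the effect. He can test it by running both schedules in replicate with matching reaction times. After blank subtraction, an old-to-new peak area ratio clearly below one means the overnight step should go.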